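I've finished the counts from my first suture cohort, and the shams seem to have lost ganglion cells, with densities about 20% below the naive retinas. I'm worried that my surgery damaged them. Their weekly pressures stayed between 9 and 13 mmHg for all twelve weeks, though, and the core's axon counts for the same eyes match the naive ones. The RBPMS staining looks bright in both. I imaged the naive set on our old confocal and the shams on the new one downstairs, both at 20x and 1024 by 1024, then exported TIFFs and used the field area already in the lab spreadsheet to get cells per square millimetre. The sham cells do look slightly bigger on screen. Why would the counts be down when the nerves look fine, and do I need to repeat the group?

Your shams are probably fine, and I wouldn't repeat the group. The likeliest explanation is that the spreadsheet's field area is wrong for the new confocal. Two microscopes at 20x and 1024 by 1024 can cover different areas because their scan optics and zoom differ. A field only about 11% narrower holds 20% fewer cells and makes each look about 12% wider, which fits your bigger cells, normal pressures and normal axon counts.

Open an original file from each microscope in Fiji through Bio-Formats and read the pixel size under Image, Properties, since exported TIFFs can lose their calibration. Multiply the micrometres per pixel by 1024, square the result and divide by a million to get the area in square millimetres. If I'm right, the new field will be about 80% of the old one. Check both against the spreadsheet, confirm the zoom stayed constant between sessions, and recalculate from your existing counts. If you counted automatically with size limits in pixels, convert those to micrometres and rerun.

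If the metadata are missing, image a stage micrometer on both systems with your original settings. Imaging the same patch of one retina on both is also a good check, as the corrected densities should agree.

Should a gap remain, look at where you sampled. Ganglion cell density falls considerably towards the periphery, so sham fields taken further out would read low. Reimage a few retinas from each group on one microscope, at matched distances from the disc in all four quadrants and through the full ganglion cell layer, then count them masked. I'd only consider real loss if the difference survived that.

For the next cohort, add microscope and pixel size columns to the spreadsheet so that each image gets its own area, and mix the groups within imaging sessions.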